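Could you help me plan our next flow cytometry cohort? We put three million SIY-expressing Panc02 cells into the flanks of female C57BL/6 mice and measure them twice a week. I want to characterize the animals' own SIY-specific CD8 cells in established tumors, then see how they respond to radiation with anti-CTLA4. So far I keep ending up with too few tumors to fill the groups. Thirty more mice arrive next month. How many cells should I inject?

The usual fix is a bigger inoculum, but it leaves intact the early CD8 response that can reject your grafts. Keep your three million cells and give 200 µg of depleting anti-CD8, such as clone 2.43, intraperitoneally on the same day. Do not repeat it. This can give you a tumor in every animal.

Your readout should survive. Around week three, expect plentiful intratumoral CD8 cells bearing exhaustion markers, likely because SIY outlasts the antibody. Verify depletion in blood after a few days, then check weekly with a noncompeting staining clone. Once the cells return, stain for SIY multimer, PD-1, CD39, LAG-3 and TIGIT, and test function by peptide-stimulated interferon gamma.

For the therapy experiment, give undepleted mice the same treatment, and compare both responses and CD103 on SIY-specific cells. Even a short interruption of immunity at implantation can prevent cures by radiation plus anti-CTLA4, although starting three weeks after anti-CD8 has not been tested.

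Support for this schedule is limited, so check take, growth and infiltration against an isotype group first.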